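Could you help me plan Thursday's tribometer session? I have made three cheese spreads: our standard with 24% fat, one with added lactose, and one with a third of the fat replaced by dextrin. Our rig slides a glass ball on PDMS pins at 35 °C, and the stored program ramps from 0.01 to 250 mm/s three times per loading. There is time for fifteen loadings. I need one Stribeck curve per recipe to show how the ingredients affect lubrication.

Build each recipe's curve from the opening ramp of five fresh aliquots, with no running-in once the cheese is loaded. Rubbing seems to merge fat droplets into a lasting, slippery film. Your standard and lactose spreads may change more than the dextrin one, so pooling ramps could understate both friction and the ingredient effects.

1. Keep handling and resting time identical, and let all three ramps run.
2. Calculate the mean and standard deviation across aliquots at each speed, separately for each ramp number.
3. Present ramps two and three as evidence of shear stability, with each aliquot's fall in peak friction from ramp one to three, (μ₁ − μ₃)/μ₁.
4. Check unsmoothed opening ramps for a dip, beyond which the cheese may already be altered.
5. Compare opening ramps at the low-speed peak and at preselected speeds within the proposed eating range of 2–200 mm/s, where gaps may be smaller.

The film is inferred from curve shapes, so run a Newtonian oil on new pins beforehand. If it drifts too, condition and clean the pins before adding cheese.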